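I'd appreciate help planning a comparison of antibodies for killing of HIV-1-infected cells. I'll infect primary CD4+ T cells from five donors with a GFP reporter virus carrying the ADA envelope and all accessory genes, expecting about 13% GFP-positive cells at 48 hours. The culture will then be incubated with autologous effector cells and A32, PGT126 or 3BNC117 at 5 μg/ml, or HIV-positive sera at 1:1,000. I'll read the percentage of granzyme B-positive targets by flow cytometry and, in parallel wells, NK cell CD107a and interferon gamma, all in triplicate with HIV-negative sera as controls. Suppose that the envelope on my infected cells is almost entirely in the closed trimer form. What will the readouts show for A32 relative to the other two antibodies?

Start with what A32 can bind. Its epitope is hidden in closed trimers and exposed by CD4 engagement. Since Nef and Vpu remove CD4 from your infected cells, A32 should bind them poorly, while PGT126 and 3BNC117 should bind well.

However, the roughly 87% of cells that are GFP-negative are not inert. Most retain CD4 and have spent 48 hours with shed gp120 and inoculum particles. Captured gp120 is held in the CD4-bound shape that A32 recognises, and washing will not reliably remove it. 3BNC117 is largely excluded because CD4 occupies its site, although PGT126 may bind somewhat. These bystanders outnumber infected cells nearly seven to one, so attack on just 5% of them would rival attack on a third of the infected cells. That is easily enough to change the ranking.

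Neither readout separates these populations as planned. Total granzyme B-positive targets includes bystanders, and NK cell CD107a and interferon gamma report Fc receptor engagement regardless of which cell carries the antibody. HIV-negative sera will not expose this, because the binding is Env-specific. Also, if you use a green fluorogenic granzyme substrate, it will overlap with GFP and obstruct the gating you need.

I therefore expect A32 to give clear positive signals in both assays, plausibly matching or exceeding PGT126 and 3BNC117, despite killing few productively infected cells. HIV-positive sera, which are rich in antibodies to CD4-induced epitopes, will probably be inflated in the same way.

Make your primary readout the loss of GFP-positive cells relative to no-antibody wells, using counting beads because bystander death distorts percentages. Measure antibody binding and granzyme B separately in GFP-positive CD4-low and GFP-negative CD4-high cells, using a compatible colour, and include uninfected cells exposed to virus-depleted culture supernatant. On infected-cell elimination, A32 should fall well below the other two.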